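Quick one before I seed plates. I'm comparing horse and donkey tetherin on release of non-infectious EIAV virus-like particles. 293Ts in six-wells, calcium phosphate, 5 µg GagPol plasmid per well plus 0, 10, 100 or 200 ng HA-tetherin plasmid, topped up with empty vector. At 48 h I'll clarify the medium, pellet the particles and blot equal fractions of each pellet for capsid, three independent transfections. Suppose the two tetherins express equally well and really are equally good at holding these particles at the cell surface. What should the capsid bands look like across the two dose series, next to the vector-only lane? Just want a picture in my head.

Let's draw the route to the band. GagPol makes particles, they bud, and those that float free end up in our pellet. Tetherin holds some on the cells, which we leave behind. The 293Ts have little tetherin of their own, and a GagPol-only construct supplies no Env, the protein EIAV uses to counter equine tetherin. So we expect efficient release with vector alone and unopposed restriction as we add tetherin.

Could the bands also fade because tetherin lowers Gag production? At the top dose we have 200 ng against 5 µg of GagPol plasmid, just 4% as much, with total DNA held constant. At 10 ng it is only 0.2%. To reshape the picture, that small addition would have to cut Gag synthesis substantially, and to separate the series it would have to do so differently for two closely related, equally expressed proteins. Neither promoter competition nor cell stress is likely to manage that here. We can keep the cell lysates and blot for Gag, expecting it to stay roughly level or rise somewhat as particles are retained.

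So we picture the strongest capsid band, at about 26 kDa, in the vector-only lane, followed by two matching downward staircases. At 10 ng the band is probably somewhat weaker, at 100 ng clearly weaker, and at 200 ng faintest, possibly near the detection limit. We can't fix the exact steepness beforehand, and the top two doses may look alike if restriction levels off. At each dose, though, the horse and donkey bands should look about the same.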